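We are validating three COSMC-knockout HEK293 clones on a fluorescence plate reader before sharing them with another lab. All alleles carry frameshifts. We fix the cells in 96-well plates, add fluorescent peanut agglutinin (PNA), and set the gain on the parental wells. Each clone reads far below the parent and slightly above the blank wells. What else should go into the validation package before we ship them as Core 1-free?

Add a C1GALT1 knockout of the same parent to the plate, and see whether your clones read above it. It lacks the Core 1 synthase itself, whereas your clones lack only its main chaperone. COSMC2, a homolog long taken for a pseudogene, appears to keep a little synthase working. Your small signal could therefore be true Core 1 despite perfect editing.

1. Treat all lines with neuraminidase, because sialic acid hides Core 1 from PNA. Stain parallel wells with PNA and with Vicia villosa agglutinin (VVA), which detects the Tn precursor. Strong VVA confirms truncation without proving it complete.
2. Include wells without lectin and wells with competing galactose. Competition shows that binding involves carbohydrate, but you need the synthase knockout to reveal binding unrelated to Core 1.
3. Use matched cell numbers and one gain that resolves weak signals without saturating the parent. Calculate (clone − C1GALT1 knockout)/(parent − C1GALT1 knockout). This expresses relative PNA binding and does not give the proportion of glycans extended.
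4. Examine each clone by flow cytometry, since a well reading averages its cells. A few fully bright cells suggest a mixed population. A slight shift of the whole population fits compensation or cross-reactivity.
5. Delete COSMC2 in a clone, with guides and genotyping primers that distinguish it from COSMC. Disappearance of the excess signal implicates COSMC2. Expressing it again in those PNA-negative cells should bring back some staining.

Support for the backup comes from lectin staining in only a few lines, and learning how much Core 1 remains, or on which proteins, would take mass spectrometry. Until the controls are done, label the clones "Core 1 strongly reduced" and mention possible COSMC2-supported synthesis. If the recipients need it absent, send verified C1GALT1 knockouts or double chaperone knockouts.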